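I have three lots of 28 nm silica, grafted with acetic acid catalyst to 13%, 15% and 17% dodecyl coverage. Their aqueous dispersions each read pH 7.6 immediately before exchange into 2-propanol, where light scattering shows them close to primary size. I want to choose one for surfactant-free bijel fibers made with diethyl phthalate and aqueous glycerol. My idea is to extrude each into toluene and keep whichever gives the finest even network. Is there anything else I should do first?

Go ahead with your screen. Acid-grafted silica gives needlessly coarse domains when it enters alcohol straight from water washes that leave it near pH 3 and weakly ionized. Your lots left water at pH 7.6, already within the useful range of 7–8, so they need no further treatment. Make the same near-critical precursor from each, with 16 wt% particles, and extrude under identical conditions. Compare confocal pore sizes from the middle of each fiber outward. You can reasonably attribute differences to coverage and keep the lot that is finest throughout.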